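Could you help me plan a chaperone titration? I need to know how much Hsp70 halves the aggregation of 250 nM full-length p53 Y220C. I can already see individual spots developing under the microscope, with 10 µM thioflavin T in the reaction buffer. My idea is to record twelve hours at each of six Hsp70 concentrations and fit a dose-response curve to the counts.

Your spots arise from protein assembling while surrounded by dye, and 10 µM thioflavin T can itself inhibit p53 aggregation. You could therefore be titrating one inhibitor on top of another, distorting the midpoint.

Settle the dye first, leaving out Hsp70. Incubate p53 with 0, 0.5, 1, 5 and 10 µM, then bring every reaction to an identical dye level so that brightness cannot mask losses. Select the lowest dose that you can follow live and that reproduces dye-free counts, sizes and intensities, probably 1 µM. Use it throughout the chaperone series.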